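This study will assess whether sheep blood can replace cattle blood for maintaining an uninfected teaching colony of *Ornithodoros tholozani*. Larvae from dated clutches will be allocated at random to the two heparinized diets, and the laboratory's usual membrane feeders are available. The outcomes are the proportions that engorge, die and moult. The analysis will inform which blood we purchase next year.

A quick membrane comparison could wrongly condemn both diets, because these larvae seldom feed through film. We will therefore analyse only meals given by overnight immersion. Each tube will hold five larvae, 14–32 days after hatching, directly in 100 µL of heparinized blood at 35°C. Larvae will then be rinsed, dried and kept individually. Engorgement and mortality will be calculated among all those immersed, and moulting among those engorged. Bovine blood is the reference. Sheep blood is unvalidated for this procedure, so we will pilot it first with matched immersion times.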